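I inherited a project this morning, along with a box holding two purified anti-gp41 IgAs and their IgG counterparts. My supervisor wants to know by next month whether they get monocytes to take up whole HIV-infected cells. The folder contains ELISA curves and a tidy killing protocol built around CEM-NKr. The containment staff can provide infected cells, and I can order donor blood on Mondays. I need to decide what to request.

Borrowing the line would save me a week, but what does the monocyte physically have to do? It has to close its membrane around the entire target, which the killing protocol never demanded. A CEM cell is the bigger of the pair. I could get baseline at every dose and wrongly blame the antibodies, and a well-infected culture would not protect me from that. I will request primary CD4+ T cells, since they are small enough to be plausible meals.

That sets my calendar. I need negative selection from blood, 48 hours in phytohemagglutinin, and an assay date three to four days after the staff infect them. If 10–40% of the living cells show p24, I can proceed.

On the day, I will plate 30,000 targets per well and leave them with antibody for 30 minutes at 37°C, starting across 0.05–1 µg/mL. I also need irrelevant IgA and IgG, plus wells with no antibody. Next come 90,000 dye-labeled monocytes for three hours. I must not cut that short, because the first two hours may show nothing. THP-1 cells are a risky shortcut, as they may lack the CD89 my IgAs require.

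Afterward I wash, stain surface CD3, fix, permeabilize, and stain p24. The no-antibody wells tell me where p24 positivity begins. From the percentage of dyed cells above that boundary with my antibody, I subtract the percentage with its irrelevant partner.

Could I still be fooled? A T cell clinging to the outside would carry p24, so I want my positives to lack surface CD3. Swallowed virions or scraps could also count, so I will book the microscope.

I should remember that the size argument is unproven and other groups' experience is inconsistent. My trial titration and time course will include a row of CEM-NKr to check it here.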